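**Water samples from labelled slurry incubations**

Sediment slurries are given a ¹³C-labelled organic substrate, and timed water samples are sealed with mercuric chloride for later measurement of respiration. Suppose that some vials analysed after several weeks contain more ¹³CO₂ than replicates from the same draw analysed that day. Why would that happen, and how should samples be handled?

Poisoned samples from sucrose-fed seagrass slurries sometimes show signs of continued metabolism, and other systems cannot be presumed safe. Cells remaining active at the full dose is one untested explanation. Low doses, missed doses and poor mixing are also possible.

1. Seal 3 ml under nitrogen with 50 µl of saturated mercuric chloride. Confirm addition and mixing to catch handling errors.
2. Immediately freeze another 2 ml at −20 °C at every sampling, including zero. Measuring its substrate by gas chromatography–mass spectrometry gives an independent record. This practice has been used but not evaluated against poisoning alone.
3. Multiply substrate loss by the labelled atoms per molecule. Exclude and report vials whose excess inorganic ¹³C is higher beyond measurement error, because consumption cannot explain them. Lesser failures can pass.
4. Test storage by poisoning live slurry water, then adding label. Read half the vials immediately and half after your longest storage, alongside labelled controls of poisoned sterile water and unpoisoned slurry water.
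5. If any stored poisoned sample clearly exceeds fresh and sterile ones, preservation is failing, so verify dosing and mixing, shorten storage and retest. If nothing gains ¹³CO₂, repeat with active slurry. If only unpoisoned vials gain, keep the dose and continue freezing aliquots.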